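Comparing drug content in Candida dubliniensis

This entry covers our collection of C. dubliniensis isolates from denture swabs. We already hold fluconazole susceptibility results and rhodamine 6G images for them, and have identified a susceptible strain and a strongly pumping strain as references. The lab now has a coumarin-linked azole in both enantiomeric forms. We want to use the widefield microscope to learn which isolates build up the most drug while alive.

1. Test both references in PBS, PBS with 2% glucose, and YPAD before running the collection. In C. albicans, this kind of probe can leave cells dark in both buffers and separate susceptible from pumping strains only in rich medium. Copying our rhodamine conditions could therefore make everything look resistant. The evidence is narrow, so this species needs its own check.

2. Unless that check favors another medium, load growing cultures. Dilute an overnight culture 1:50 into YPAD, shake for two hours at 30 °C, and add probe straight to the flask. This choice matters most, probably because visible accumulation depends on active growth and ergosterol synthesis.

3. Begin with 1 µM for two hours, then adopt the smallest dose that clearly stains the susceptible reference. A dose of 10 µM works sooner but can saturate the signal and hide differences.

4. Follow both enantiomers over time, and fix an endpoint before their curves part. The probe is a working drug and can boost its own entry, presumably through membrane damage. Watch for a late surge with the potent form, and use the weaker form for localization beyond two hours.

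5. Wash and mount in PBS only once loading is finished, so cells keep their nutrients throughout exposure. Hold imaging settings constant so intensities are comparable.

6. Inspect the susceptible reference in every session. Expect staining that resembles the endoplasmic reticulum, although patterns vary by species. If it is blank, repeat the run, because other dark samples cannot be interpreted.

7. Subtract mean background from mean cell intensity in each image, then average independent experiments. Compare only within C. dubliniensis, since baseline uptake differs between species.

8. Report the values beside MICs and glucose-triggered rhodamine loss from starved cells. Dimness alone establishes neither resistance nor efflux.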